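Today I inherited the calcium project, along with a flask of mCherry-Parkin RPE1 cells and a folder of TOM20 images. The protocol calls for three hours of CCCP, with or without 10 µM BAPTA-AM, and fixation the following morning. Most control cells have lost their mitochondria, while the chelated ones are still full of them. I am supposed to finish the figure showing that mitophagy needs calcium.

I would get these same pictures if the chelator had simply shut down all autophagy, which 10 µM can do. More imaging won't separate those explanations.

I need LC3 blots at zero, 2.5, 5 and 10 µM, each ± CCCP and ± bafilomycin A1 (200 nM, two hours). After correcting for loading, I'll subtract LC3-II without bafilomycin from LC3-II with it. Any dose that shrinks this gap relative to vehicle is out. I expect 5 µM to spare turnover and inhibit clearance more modestly, but I'll confirm both before making the figure.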